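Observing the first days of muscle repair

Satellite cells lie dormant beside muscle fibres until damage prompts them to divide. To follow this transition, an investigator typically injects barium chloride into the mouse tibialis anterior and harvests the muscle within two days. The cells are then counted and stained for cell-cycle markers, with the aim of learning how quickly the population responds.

For such early measurements, inject 10 µL of 1.2% solution. Although 50 µL gives fuller coverage, it severely depletes satellite cells within 18 hours and retards their first division. Later recovery conceals both effects, so a dose suitable for studying regeneration can misrepresent activation. Even 10 µL sacrifices roughly half the population. Estimate survival by dividing cells per injured muscle by cells per uninjured muscle, and state it alongside any kinetics. The best volume remains uncertain, so confirm on preliminary Pax7-stained sections that damage is widespread and enough cells persist.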